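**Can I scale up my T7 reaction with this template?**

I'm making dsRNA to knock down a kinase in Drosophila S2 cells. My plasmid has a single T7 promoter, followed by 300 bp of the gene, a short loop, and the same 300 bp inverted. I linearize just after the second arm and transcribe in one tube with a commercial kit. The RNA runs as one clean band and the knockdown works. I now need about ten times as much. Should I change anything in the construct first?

**Best answer**

No, you can keep it and increase the reaction volume.

The one-tube template that deserves rebuilding has two T7 promoters aimed at each other across a shared target. In vitro, it makes only a fraction of the dsRNA you could get, most likely because polymerases meet head-on. Giving each strand its own target copy and an outward-facing promoter avoids that.

You have a single promoter. Each polymerase reads the sense arm, the loop and the antisense arm in one pass, and the transcript folds into a hairpin. Nothing transcribes from the other end, so there is no opposing traffic to eliminate. Your inverted arm is also correct, because a hairpin needs it. The requirement for direct repeats belongs to the two-promoter, outward-facing design.

Prepare more plasmid and confirm by restriction digest that both arms are still present, since inverted repeats can be unstable in bacteria. Linearize completely, keep all concentrations and the incubation time the same, and use your usual DNase treatment and cleanup. Calculate the volume from your current purified yield, allow a little extra, and check the new batch beside the old on a gel.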